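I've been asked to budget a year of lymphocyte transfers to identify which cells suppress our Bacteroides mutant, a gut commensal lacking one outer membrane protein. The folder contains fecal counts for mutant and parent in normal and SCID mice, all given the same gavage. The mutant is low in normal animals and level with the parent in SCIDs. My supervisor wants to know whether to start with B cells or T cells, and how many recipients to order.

Burdens in a permissive host can converge at a generous dose even when one strain colonizes badly. So this folder shows only that no difference was detected at one dose, and the whole transfer budget assumes much more. The evidence for such masking is sparse and comes from another bacterium, but checking is cheaper than a wasted year.

My first order will be SCIDs for both strains at our current gavage and tenfold steps below it. If the strains separate where the parent still colonizes reliably and is easily counted, I'll repeat that dose in about ten new mice per group, with a complemented strain. Every dose goes in my report.

A confirmed gap would mean lymphocytes cannot explain the entire defect. I'd then compare parent-minus-mutant mean log10 counts across hosts at matched doses, testing the strain-by-host interaction to see what remains for transfers to explain.

If the strains stay equivalent near the parent's threshold, and normal mice lose the mutant only as adaptive responses arise, I'll cost the full transfer program.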